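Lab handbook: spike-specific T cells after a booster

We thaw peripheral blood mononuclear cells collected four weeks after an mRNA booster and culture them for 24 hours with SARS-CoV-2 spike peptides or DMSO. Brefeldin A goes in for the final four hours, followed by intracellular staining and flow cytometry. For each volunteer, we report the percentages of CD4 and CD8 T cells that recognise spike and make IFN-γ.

1. Shorten stimulation to about eight hours where possible. By 24 hours, IFN-γ from specific T cells activates MAIT, γδ and NK cells, which can become most of the producers.
2. Gate live, single CD3+ lymphocytes to remove NK cells.
3. In longer cultures, always exclude TCRγδ+ cells and Vα7.2+CD161-high MAIT cells before gating CD4 and CD8. Requiring CD69 cannot replace this, because bystanders upregulate it too.
4. Calculate IFN-γ+ percentages within the remaining subsets and subtract identically gated DMSO values. Subtraction alone leaves the bystander signal, which depends on the peptide response.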